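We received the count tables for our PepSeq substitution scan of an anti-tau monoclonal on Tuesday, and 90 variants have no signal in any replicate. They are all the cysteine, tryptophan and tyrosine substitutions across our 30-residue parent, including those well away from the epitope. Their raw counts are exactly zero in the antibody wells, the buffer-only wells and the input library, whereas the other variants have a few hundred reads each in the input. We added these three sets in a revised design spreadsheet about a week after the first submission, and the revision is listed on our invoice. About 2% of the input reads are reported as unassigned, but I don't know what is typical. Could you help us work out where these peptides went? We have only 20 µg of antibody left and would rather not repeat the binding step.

My best bet is that the reads were mapped against your original design, since the missing variants match the revision exactly. Zeros in the input rule out a binding problem.

Ask for the raw input FASTQ files to be searched for a few of the added variants' DNA sequences, in both orientations, with an original variant as a control. If they appear, remapping all wells against the revised design should recover your data without using any antibody.

Having 2% unassigned is unremarkable, but check the absolute number. Your 90 variants need roughly 27,000 reads, so far fewer would suggest they were never made.

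If they are absent, check the file actually sent for synthesis and request a supplementary pool with parent controls. The other 16 amino acids should already define your epitope.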